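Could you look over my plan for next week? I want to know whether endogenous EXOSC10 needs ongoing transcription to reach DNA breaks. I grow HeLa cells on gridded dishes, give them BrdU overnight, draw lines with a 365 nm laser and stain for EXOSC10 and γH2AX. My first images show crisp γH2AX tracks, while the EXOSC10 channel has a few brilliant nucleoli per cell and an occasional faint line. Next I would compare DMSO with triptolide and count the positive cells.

Change the control first, because DMSO alone will give you few visible stripes to lose. Nucleoli dominate the EXOSC10 image and probably hold back much of the protein, so real recruitment gets scored as absent. Move it into the nucleoplasm in both arms.

1. Keep the overnight BrdU at 10 µM.
2. Give every comparison dish 40 nM actinomycin D one hour before irradiation, using 2 µL of 40 µM stock per 2 mL. Stagger the additions so exposures match.
3. Add 10 µM triptolide or DMSO for the final 30 minutes.
4. Irradiate with the drugs present, and fix 30 minutes later.
5. Calculate the percentage of γH2AX tracks containing EXOSC10, from 20–30 cells per preparation in three experiments.

Resist increasing the actinomycin D. At 40 nM it mainly inhibits RNA polymerase I, whereas micromolar doses also inhibit polymerase II and would impair recruitment in your control.

Beforehand, treat unirradiated cells to confirm that nucleoli dim and nucleoplasm brightens, and inspect their background γH2AX. Irradiate one drug-free dish too, since pretreatment may alter stripe intensity and timing.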